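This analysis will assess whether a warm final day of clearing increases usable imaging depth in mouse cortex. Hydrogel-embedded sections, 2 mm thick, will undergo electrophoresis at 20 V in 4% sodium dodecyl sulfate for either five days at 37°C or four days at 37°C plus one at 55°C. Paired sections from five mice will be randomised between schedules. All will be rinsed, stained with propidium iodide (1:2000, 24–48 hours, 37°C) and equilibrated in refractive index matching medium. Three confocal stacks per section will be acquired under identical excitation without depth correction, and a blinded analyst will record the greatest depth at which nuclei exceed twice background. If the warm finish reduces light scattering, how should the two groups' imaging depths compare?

Under fixed excitation, scattering weakens both the light reaching a nucleus and the fluorescence returning through the pinhole. Less scattering should therefore keep nuclei above twice background to a greater depth, provided the sections are otherwise comparable.

One difference that pairing would not cancel is swelling, since a warmer gel may expand and put the same cells farther from the surface. Much clearing-induced swelling typically reverses in index matching medium, and a residual difference of 5% would add only about 5% to the depth scale. Recording final thickness would show whether this matters for a small gain.

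Staining could also differ if heat removed DNA or changed dye access. However, 55°C is well below the usual melting temperature of genomic DNA, and these nuclei are fixed and embedded. Propidium iodide is small enough that a day or two should allow it to cross 1 mm from each face. A large difference is unlikely, provided paired sections receive the same staining time.

The warm-finished sections should show greater usable imaging depth than their partners kept at 37°C. The size of the gain cannot be predicted from these details, and a tie despite reduced scattering would be expected mainly if both groups reached the far surface or the objective's working distance.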